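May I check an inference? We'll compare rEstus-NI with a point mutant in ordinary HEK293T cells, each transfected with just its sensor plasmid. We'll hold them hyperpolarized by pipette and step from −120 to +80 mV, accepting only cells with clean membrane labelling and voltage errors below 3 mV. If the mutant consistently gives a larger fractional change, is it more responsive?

Poor clamp would be most people's objection, but your error limit covers it. I would also ask how the baseline is imposed, since a tool that sets a reporter's input can sometimes alter the reporter.

When Kir2.1 does the hyperpolarizing, it shifts ASAP-type midpoints positive and suppresses responses even without conducting, probably by binding the sensor. Mutants suffer unequally, so an apparent improvement can be mere resistance. That requires the channel to be coexpressed, however, and your cells receive only sensor DNA.

So yes, you could conclude that the mutant responds more strongly over that range in these cells. Go ahead, normalize each cell to −120 mV, and compare the changes at +80 mV.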